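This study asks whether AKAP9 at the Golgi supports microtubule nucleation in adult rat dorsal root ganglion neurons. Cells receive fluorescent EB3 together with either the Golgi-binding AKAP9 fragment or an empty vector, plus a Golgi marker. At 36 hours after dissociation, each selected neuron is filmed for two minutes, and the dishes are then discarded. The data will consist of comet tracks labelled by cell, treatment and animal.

**Analysis plan.** We will analyse the fragment experiment as designed. The fragment's effect on viability undermines multi-day regrowth recordings, which need marked CRISPR knockout. Our measurements end with a brief movie at 36 hours, within its usable period, so no substitution is needed.

An analyst blind to treatment will count comets leaving the Golgi and divide by minutes recorded. We will apply the same routine cell-health criteria to both groups, average rates within each animal, and compare treatments across animals. A lower rate with the fragment will support a role for Golgi-bound AKAP9 in nucleation.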